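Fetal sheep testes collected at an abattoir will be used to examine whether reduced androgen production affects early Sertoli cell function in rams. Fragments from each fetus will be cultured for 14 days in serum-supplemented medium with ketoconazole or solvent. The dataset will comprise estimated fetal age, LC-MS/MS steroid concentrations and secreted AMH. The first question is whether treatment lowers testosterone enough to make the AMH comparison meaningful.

The primary comparison will use medium lacking hCG and LH. Routine stimulation might appear to safeguard steroid output, but in human fetal explants hCG can disguise inhibition by ketoconazole, and basal secretion is adequate even in the second trimester. Human findings vary by laboratory and may not transfer to sheep, so the first specimens will serve as a check.

Each fetus will supply 1 mm³ fragments for vehicle, 1 µM ketoconazole and a stand-alone 1 IU/mL hCG response control, all in 0.1% DMSO. Initial specimens will also receive ketoconazole with hCG, which will reveal any masking when compared with hCG alone. The 40 µL hanging drops will be harvested and replaced every 48 hours, giving one combined 14-day sample per fragment.

After verifying that unstimulated testosterone is quantifiable, we will derive percentage inhibition as 100 × (1 − treated/mean of the corresponding control from that fetus). Tests will be paired within age bands. AMH will be interpreted only where inhibition is demonstrated. Otherwise, we will titrate ketoconazole while assessing cord integrity, cleaved PARP and BrdU.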